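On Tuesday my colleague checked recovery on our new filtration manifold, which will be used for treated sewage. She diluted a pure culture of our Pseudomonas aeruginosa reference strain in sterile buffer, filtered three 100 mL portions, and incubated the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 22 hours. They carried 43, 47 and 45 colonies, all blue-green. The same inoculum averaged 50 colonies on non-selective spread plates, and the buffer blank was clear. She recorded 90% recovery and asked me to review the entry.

A hasty correction that took a quarter off these counts, as though they came from effluent, would understate recovery. Her figure is right as it stands.

That concern belongs to water with heavy background flora. On effluent membranes, roughly a quarter of presumptive colonies fail when restreaked directly on the same agar, while almost all true P. aeruginosa regrow, so restreaking is a cheap confirmation. Colour misleads there too, since most true colonies are brown-tinged and the purely blue or green ones are mostly other organisms.

She, however, filtered one known strain in sterile buffer, and her blank was clear. There are no other organisms for a restreak to remove, and she left no colony out because of its colour. The ordinary review therefore applies.

1. Check the controls. The clear blank gives no sign of contamination, and the non-selective plates show how many culturable cells went into each portion.
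2. Check the incubation. Her 22 hours at 41.5 °C falls within 21 ± 3 hours.
3. Check that the membranes are countable. All three lie within 10–80 colonies.
4. Average the counts, which gives (43 + 47 + 45)/3 = 45 colonies.
5. Divide by the reference count for the same inoculum, which gives 100 × 45/50 = 90% recovery.
6. Compare that value with the laboratory's acceptance range, remembering that counts this small vary by several colonies through chance alone.

I would sign off the calculation without further plating. The entry should state that it describes recovery of the reference strain from buffer, which is what she set out to measure.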